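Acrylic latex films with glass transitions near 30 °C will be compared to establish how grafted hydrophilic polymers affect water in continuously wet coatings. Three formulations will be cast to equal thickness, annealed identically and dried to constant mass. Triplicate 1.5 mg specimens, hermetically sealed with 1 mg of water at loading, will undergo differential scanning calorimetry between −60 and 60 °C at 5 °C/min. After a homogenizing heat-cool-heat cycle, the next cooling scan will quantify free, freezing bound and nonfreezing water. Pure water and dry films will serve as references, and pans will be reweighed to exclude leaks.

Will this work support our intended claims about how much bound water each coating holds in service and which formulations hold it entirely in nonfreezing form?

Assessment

Nonfreezing water is obtained by subtracting the water that crystallizes from the water loaded, so anything that shrinks the exotherms counts as binding. Leakage would do so, but reweighing excludes it. Supercooling also does, because latent heat falls by roughly a tenth at −20 °C, but the water reference and a temperature-appropriate enthalpy can handle that. Water supply is probably adequate too, since 1 mg is two thirds of the film mass and a bulk freezing peak would indicate an excess.

Contact time is less reassuring. The films start dry, and at 5 °C/min each excursion from 30 to 60 °C and back gives twelve minutes above the dry glass transition, or about twenty-four minutes before the measuring scan. For an illustrative 100 micrometer film wetted on both faces, a diffusivity near 10⁻⁷ cm²/s gives a diffusion time of about four minutes, so accessible polar groups may well hydrate. However, continuously wet latex also draws water osmotically into pockets around hydrophilic material at former particle boundaries. These grow only as the polymer creeps, which can continue for days or weeks.

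That order matters because the earliest water is largely nonfreezing, while the later pockets supply much of the separate, low-temperature freezing peak. A film that has not yet developed them gives the same trace as one that never will. Grafts can change the rate of uptake as well as its extent, so equal thickness and annealing do not protect the ranking, and triplicates would simply agree on the same early state.

As designed, the work is unlikely to support either service claim. There is a substantial risk of understating bound water and wrongly describing a formulation as holding only nonfreezing water. Soak the films at service temperature until mass and thermograms stop changing between successive sampling times, then blot, seal and cool them without preheating, obtaining each specimen's total water by drying it afterward.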